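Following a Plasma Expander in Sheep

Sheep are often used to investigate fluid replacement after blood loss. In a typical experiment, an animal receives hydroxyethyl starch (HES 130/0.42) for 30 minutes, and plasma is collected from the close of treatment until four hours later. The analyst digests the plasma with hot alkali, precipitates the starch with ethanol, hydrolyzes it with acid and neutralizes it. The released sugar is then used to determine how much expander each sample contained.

The choice of sugar assay matters from the very first specimen. Enzymatic methods recognize only glucose lacking hydroxyethyl groups, so calibration against the administered product assumes an unchanged degree of substitution (DS). However, the body begins cleaving and eliminating starch as soon as it arrives, leaving more heavily substituted material behind. Most of that enrichment is complete when a 30-minute infusion ends.

Measure each hydrolysate both enzymatically and with o-toluidine, alongside identically prepared product standards. Because o-toluidine responds to substituted and unsubstituted units, its result is the one to report at all times. A reasonable expectation is an excess of 15–30% over the enzymatic concentration, present at the peak and persisting for four hours.

This size and timing are known only from limited work in pigs and need checking in sheep. Calculate DS = 1 − U/T from unsubstituted glucose, U, and total glucose, T, and examine the step from product to first specimen separately from later changes. Establish assay agreement with product added to ice-cold blank plasma and processed straight away. A specimen drawn as treatment ends is unsuitable, since its starch has already been circulating.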